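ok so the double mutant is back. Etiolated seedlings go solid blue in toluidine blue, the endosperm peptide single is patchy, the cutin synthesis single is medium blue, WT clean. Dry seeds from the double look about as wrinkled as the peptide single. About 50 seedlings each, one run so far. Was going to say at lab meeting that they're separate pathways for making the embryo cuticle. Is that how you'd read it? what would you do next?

Not quite yet. Seedlings can leak even when their embryos were sound, so the cutin gene could be acting after germination. Separate pathways are plausible, but a stronger double also fits two partial defects in one pathway. Cutin enzymes are often redundant, as are peptides, so even null alleles may leave some activity. Solid blue may also be the assay's ceiling, so you can't tell additive from synergistic. At lab meeting I'd say, "In one experiment, double mutant seedlings were more permeable than either single, consistent with distinct contributions to the seedling barrier."

The patterns do suit a model where one gene supplies cutin and the other helps seal gaps. The wrinkling suggests that losing cutin doesn't obviously worsen the peptide's seed shape defect, but shape can reflect endosperm breakdown or embryo adhesion, so it says little about cuticle pathways.

Next I'd stain embryos of all four genotypes. Dissect them fully expanded but not yet drying, since young wild type stains too. Give uninjured ones one minute in 0.05% toluidine blue with 0.4% Tween 20, rinse well, and score malformed ones separately. If the cutin single resembles wild type and the double resembles the peptide single, the extra leakiness probably arises later.

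Repeat the seedling staining quantitatively, with three independent seed batches from genotyped parents grown together. Try 0.05% toluidine blue for 30 seconds, two minutes and five minutes, and choose a time when the double is still gaining colour. Use three or four pools of about 20 seedlings per genotype, rinse, remove roots and seed coats, extract in 80% ethanol and read at 626 nm. Test the interaction between the two mutations in a two-way ANOVA, deciding beforehand whether you expect effects to add or multiply. Photograph them before extraction and score cotyledons and hypocotyls separately, since extraction loses the patchiness.

Also check that both alleles are null. For structure, examine embryos with Auramine O, or TEM if that is ambiguous. Gaps in the peptide single, a thin continuous layer in the cutin single and both defects in the double would support your model, though a continuous cuticle can still leak.

If you know the peptide's receptor, start that cross now. A peptide and receptor double that looks no worse than the stronger single would show what a shared pathway looks like in your assay.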